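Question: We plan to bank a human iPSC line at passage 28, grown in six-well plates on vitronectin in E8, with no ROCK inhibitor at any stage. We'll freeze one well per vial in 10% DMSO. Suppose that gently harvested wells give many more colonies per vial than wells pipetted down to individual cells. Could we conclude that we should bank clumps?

Best answer: You'd be choosing a few sturdy units over many fragile ones. That choice can reduce total yield when the surroundings let enough of the fragile ones survive for their numbers to count.

It does so on inactivated human mesenchymal feeders without added bFGF. There, Accutase single cells give more colonies after thawing than collagenase clumps, even without ROCK inhibitor, probably in part because each well supplies so many more potential founders. Added bFGF actually suppresses their recovery.

But that advantage needs a culture that supports isolated cells. Yours are on vitronectin with neither feeders nor inhibitor, where dissociated human pluripotent cells are well known to die almost wholesale. Your count per vial also already credits them for their numbers. So yes, take the result at face value. Harvest gently, freeze clumps, and thaw into complete E8 with its normal bFGF.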